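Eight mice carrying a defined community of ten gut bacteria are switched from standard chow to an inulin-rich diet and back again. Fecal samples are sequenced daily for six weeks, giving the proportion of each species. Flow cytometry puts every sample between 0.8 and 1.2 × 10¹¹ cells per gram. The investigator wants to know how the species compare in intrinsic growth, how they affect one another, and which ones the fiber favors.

A hasty answer would mistake a rising share for fast intrinsic growth, although neighbors or diet could explain it. To separate these causes, let each abundance xᵢ follow Lotka-Volterra dynamics with diet indicator u:

d log xᵢ/dt = gᵢ + ΣⱼAᵢⱼxⱼ + Bᵢu.

Sequencing observes pᵢ = xᵢ/N, where N is total load in units of its mean. Substitute xⱼ = Npⱼ and subtract the equation for a reference species D:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

The usual relative fit takes N = 1. This becomes hazardous when the variance of N nears or passes 1. On the limited evidence available, growth estimates can then lose all resemblance to those from an absolute fit, whereas interactions largely survive and perturbation effects survive best, despite N appearing only beside A.

Here every count lies between 0.8 and 1.2 × 10¹¹, so the scaled variance cannot exceed about 0.04. The approximation is sound, and the ordinary fit can proceed with growth included.

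1. Replace each proportion by (p + 0.001)/1.01, which keeps logarithms finite and the ten shares summing to one.
2. Among species present throughout, take D to be the one whose Δlog p/Δt varies least.
3. Ridge-regress Δlog(pᵢ/p_D)/Δt on the previous day's proportions and diet. The intercept estimates relative growth, and the slopes estimate relative interactions and fiber effects.
4. Tune a penalty for each class by leaving out entire mice. Because proportions sum to one, these penalties settle how a constant is split between growth and its interaction row.
5. Re-express fiber effects by subtracting that of the species steadiest on inulin.
6. Confirm that held-out forecasts beat an unchanged composition.

Report all three classes as differences from their reference. With totals this steady, they should agree reasonably with an absolute fit.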